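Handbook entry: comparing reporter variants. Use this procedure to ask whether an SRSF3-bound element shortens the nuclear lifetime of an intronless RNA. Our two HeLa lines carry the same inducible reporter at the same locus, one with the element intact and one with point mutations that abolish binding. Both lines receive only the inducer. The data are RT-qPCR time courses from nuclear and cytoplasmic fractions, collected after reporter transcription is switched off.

Most people would simply compare half-lives, and here that is right.

1. Check what was perturbed. SRSF3 knockdown in HeLa also lowers the exosome adaptor NEXT (RBM7, ZCCHC8 and MTR4), so knockdowns require blots for those proteins. These lines keep their SRSF3, so proceed as usual.
2. Fit decay curves across replicates, because abundance also reflects transcription.
3. Compare both fractions, because export also removes nuclear RNA.
4. If the mutant lasts longer and export does not explain it, report that the element promotes turnover.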